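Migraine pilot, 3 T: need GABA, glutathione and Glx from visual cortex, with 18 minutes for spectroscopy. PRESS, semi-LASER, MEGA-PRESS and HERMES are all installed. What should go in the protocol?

I'd use HERMES as the main scan and add a short semi-LASER. HERMES edits GABA and glutathione together, so both get the full averaging time, and semi-LASER gives you a better Glx measurement. Glx from HERMES tends to be noisier and may rank people differently from a short-TE scan, which rescaling can't fix.

Place a 30 × 30 × 30 mm voxel on the occipital midline, angled along the tentorium and clear of the sagittal sinus and scalp. Run HERMES with TR 2 s, TE 80 ms and 320 transients, using 20 ms editing pulses at 1.9 and 4.56 ppm. That takes just under 11 minutes. Follow it with semi-LASER in the same voxel, with TR 2 s, TE about 30 to 35 ms and 64 transients, for a little over two minutes. Take eight unsuppressed water transients for each sequence. This leaves about four minutes for placement and shimming, aiming for a water linewidth of 10 Hz or less.

Run spectroscopy before fMRI or diffusion, because gradient heating causes drift, and turn on frequency correction if you have it. Export individual transients for alignment, and get a T1-weighted image outside this slot for tissue correction. Osprey can process both scans. Report GABA as GABA+, since it includes macromolecules.

If GABA is much the most important outcome, MEGA-PRESS at TE 68 ms is the better established choice, with glutathione estimated less securely from semi-LASER. Two separate MEGA-PRESS runs would leave only about six minutes each, so I'd reserve that for HERMES failing in your test scans. Short-TE PRESS can replace semi-LASER if you need to match older data, at the cost of more chemical shift displacement.

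Try the whole protocol twice on two or three volunteers first. If it overruns, trim HERMES to 288 transients and keep the short-TE scan. How well HERMES Glx agrees with short-TE values is unsettled and may vary with region and software, so compare them in your pilot data before relying on HERMES alone. For the patients, keep lighting and eye instructions constant, and record medication, aura and time since the last attack. Ring them three days later as well, because someone apparently between attacks may have been about to have one.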